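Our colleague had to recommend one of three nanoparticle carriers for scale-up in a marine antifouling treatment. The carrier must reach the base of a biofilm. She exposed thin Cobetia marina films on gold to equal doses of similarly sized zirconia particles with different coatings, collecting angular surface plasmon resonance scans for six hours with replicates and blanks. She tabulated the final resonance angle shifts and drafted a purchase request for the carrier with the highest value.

The purchase should wait, because that table does not establish delivery. Loosening near the gold can drive the angle downward for approximately eight hours whether carriers enter or not. Her choice could simply be the one that disturbs the film least.

The saved scans allow a better comparison. She should fit each dip locally, with its original depth intact, and extract the minimum reflectivity R. After confirming a stable pre-dose baseline, she should calculate [R(t) − R(t₀)] for each carrier minus the same difference for the blank, where t₀ is dosing. Carriers reaching the base scatter light and raise R, even during an angle decline. The scale-up candidate is the one with the strongest, earliest sustained increase beyond replicate and blank variation.

Switching to waveguide tracking would not rescue the analysis, as that faint feature can vanish during exposure.

The depth readout has been tested only narrowly and also responds to film restructuring. Before money is committed, she should locate the particles by confocal microscopy and check for an above-baseline angle after 24–48 hours.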